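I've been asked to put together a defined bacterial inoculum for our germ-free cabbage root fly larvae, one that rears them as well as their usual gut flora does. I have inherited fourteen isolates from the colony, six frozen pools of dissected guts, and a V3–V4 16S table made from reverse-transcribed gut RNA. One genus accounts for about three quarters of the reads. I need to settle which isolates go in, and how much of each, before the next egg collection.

The amount of rRNA per cell varies with taxon and growth state. My table therefore reflects ribosomes, while I'll be mixing cells. It could inflate the leader, understate the rest, or rank the wrong genus first. Even with the right strains, such ratios can give worse survival than no bacteria.

So I'll bead-beat the frozen pools, sequence 16S from their DNA, and match the main genera to isolates. Each share will be its mean DNA abundance divided by the sum for my chosen members. If that pushes the leader far above its surveyed range, I'll add members. I'll grow the strains separately, equalize viable densities in nutrient-free buffer, and mix by share, taking the total dose from plate counts of the feeding substrate.

DNA has copy-number and dead-cell biases, and results differ among labs, so I must compare survival and weight with natural-community and germ-free controls in replicate dishes. Normal hatching won't prove anything about later survival. I'll also culture survivors' guts. If larvae struggle, I'll reduce the leader before replacing strains.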